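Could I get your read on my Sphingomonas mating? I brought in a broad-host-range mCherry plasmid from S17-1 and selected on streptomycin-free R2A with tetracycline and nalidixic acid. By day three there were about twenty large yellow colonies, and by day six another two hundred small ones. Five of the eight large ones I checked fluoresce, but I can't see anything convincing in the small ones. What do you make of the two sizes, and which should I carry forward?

Carry forward the five large fluorescent colonies, which are very likely real transconjugants. The small ones are most likely plasmid-free Sphingomonas creeping through as the tetracycline decays. Surviving donors are less likely and would be cream coloured. The three large dark colonies could be spontaneous resistant mutants or transconjugants with weak or damaged mCherry.

1. Streak three or four of the bright colonies twice on fresh R2A with both antibiotics, incubating in the dark.
2. Put a few small colonies and the parent strain on the same medium. If neither grows, the small ones were background. If they regrow and the parent doesn't, PCR for mCherry will separate resistant mutants from dim transconjugants.
3. Check the purified clones by microscopy against the parent, and confirm mCherry by PCR. Purify first, because donor DNA on the original plate can give false positives.
4. Streak on LB at 37°C to look for lingering E. coli, then freeze two or three clean, uniformly bright clones in 15 to 20% glycerol.

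If fluorescence is patchy after restreaking, suspect a mixed colony or plasmid loss, and repick a bright single colony under selection. There's no need to repeat this mating. Next time, include a recipient-only plate and pick on day three or four, before the background appears.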